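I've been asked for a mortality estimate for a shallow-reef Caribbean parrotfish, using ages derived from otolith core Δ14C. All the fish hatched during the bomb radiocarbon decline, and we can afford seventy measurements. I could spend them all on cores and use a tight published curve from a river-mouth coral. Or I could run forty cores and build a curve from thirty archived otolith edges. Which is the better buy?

The first option gains sample size by borrowing its calibration from a different material. Whatever is peculiar to that material then biases every estimate, and replication can't average it away. CT software tuned to iodine does this to calcium: it applies iodine's larger correction for body size and returns the wrong concentration.

Here I'd be treating parrotfish as though they were that colony. A coral line that's too high would date births too late, shorten lifespans, and inflate any mortality rate I derive from longevity.

Freshwater tempts me to expect a low line instead. Yet a well-fitted coral near a river can run about 5‰ above the region's fish, costing roughly two years of age. The location won't give me the sign, so I'll buy the edges. I'll choose several sites and three decades of capture dates, mill about 0.2 mm deep, and date each sample to mid-formation. That regression will measure the coral's offset and supply my ages.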